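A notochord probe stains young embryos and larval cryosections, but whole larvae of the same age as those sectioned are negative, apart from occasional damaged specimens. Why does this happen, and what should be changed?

This is almost certainly a penetration problem. As the notochord matures, it becomes enclosed in a thick collagenous sheath that, together with the overlying tissues, keeps out probe and antibody. Young embryos have little sheath, while sectioning or accidental damage breaches it. The positive sections show that both the transcript and probe are fine.

Make these changes, in order:

- Open the notochord deliberately. After fixation, cut larvae into pieces about 0.5 to 1 mm long, or slit them beside the region of interest. Run intact siblings alongside, as staining that spreads from the cuts confirms the diagnosis.
- Titrate proteinase K on intact larvae of this age. Start with 10 µg/ml for 15, 30 and 45 minutes, then refix for 20 minutes. Skin and fins may disintegrate before the sheath becomes permeable.
- Develop for longer, since a sealed notochord can still be blank when damaged ones look ready. In Xenopus tadpoles, try about 24 hours in BM Purple with levamisole, together with the 15-minute digestion and 10-minute washes in PBS with 0.2% Tween. This may not be enough for intact larvae, so compare with cut siblings, and stop sooner if sense controls darken.
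- Avoid overfixation. About 1 to 2 hours at room temperature is usually enough for small larvae.
- Help reagents diffuse. Use probe fragments of roughly 300 to 500 bases, and extend hybridization and antibody incubation to two nights each, with longer washes.

If staining remains confined to the cut ends, use your working cryosection protocol, especially for comparing ages or treatments. When you need an intact specimen, HCR is worth trying because its reagents are much smaller, but check it against sections before trusting a negative.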